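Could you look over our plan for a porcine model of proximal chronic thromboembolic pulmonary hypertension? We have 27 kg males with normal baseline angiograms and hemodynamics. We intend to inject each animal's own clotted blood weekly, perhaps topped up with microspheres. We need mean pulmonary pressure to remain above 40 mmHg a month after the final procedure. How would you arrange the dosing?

Pressure a month later depends on whether the emboli survive and where they settle. Pigs dissolve their own clots, and microspheres settle peripherally, so your plan will probably undershoot. Replace both with long silk, which persists as fibrin-coated plugs in the main and lobar arteries.

1. Prepare thirty sterile size 0 strands per session, each 15 cm long. Do not substitute shorter pieces.
2. Ventilate on room air at normocapnia and record pressure throughout.
3. Through a long 6 Fr sheath, forcefully inject each strand separately from a 10 mL saline syringe. Most sessions take 15–30.
4. Embolize the left lung in week one, the right beyond its cranial lobe branch in week two, and the left in week three.
5. End those sessions when mean pulmonary pressure passes 40, 45 and 50 mmHg respectively. Quit earlier if output drops, mean systemic pressure falls under 60 mmHg or occlusion is complete.

Four weeks afterward, pressure should be around 50 mmHg. Supporting evidence is sparse, so verify pressure and plug position in a pilot, and allow for deaths from acute right ventricular failure.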